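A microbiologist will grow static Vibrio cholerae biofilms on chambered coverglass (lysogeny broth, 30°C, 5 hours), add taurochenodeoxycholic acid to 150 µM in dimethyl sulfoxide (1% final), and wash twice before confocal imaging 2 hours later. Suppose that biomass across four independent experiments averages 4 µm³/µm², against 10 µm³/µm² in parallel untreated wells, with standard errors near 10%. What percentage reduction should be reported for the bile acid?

The arithmetic gives me (10 − 4)/10, or 60%. If that turned out to be wrong as an effect of the bile acid, I would look first at the comparison, because treated wells receive 1% dimethyl sulfoxide and untreated wells apparently don't. Four consistent experiments wouldn't expose a solvent effect.

How large would it need to be? If solvent alone lowered biomass from 10 to 9, the bile acid's reduction would be 56%, and even a fall to 8 would leave 50%. To explain the result away, it would have to remove or prevent more than half the biomass in two hours. Vibrio cholerae generally tolerates 1% dimethyl sulfoxide well, and these biofilms are already established, so I expect a shift of a few percentage points at most. A solvent-matched well is worth including, but is unlikely to change the finding.

The other step I can't see in the final images is washing. The bile acid might loosen the biofilm so that the washes carry it away. Provided both sets of wells are washed alike, that is still a real treatment effect on attached biomass. It only means I shouldn't call it spontaneous dispersal. Likewise, the controls keep growing until seven hours, so the difference can include prevented accumulation as well as loss of existing material.

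For uncertainty, two independent relative errors of 10% give about 14% on the ratio of 0.4, or roughly six percentage points. Calculating the ratio within each experiment would account for the pairing.

I would report about a 60% reduction, with a standard error of roughly six percentage points across four experiments, in biomass remaining after washing. I would specify that this follows two hours with 150 µM taurochenodeoxycholic acid in 1% dimethyl sulfoxide, relative to parallel untreated wells.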